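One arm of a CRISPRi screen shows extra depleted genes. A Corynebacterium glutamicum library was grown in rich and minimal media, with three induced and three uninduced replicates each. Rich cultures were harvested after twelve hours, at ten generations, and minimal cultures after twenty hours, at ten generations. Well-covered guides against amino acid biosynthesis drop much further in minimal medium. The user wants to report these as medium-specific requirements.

The standard interaction analysis is appropriate. Spurious differences can arise when screens run for unequal numbers of generations, because log2 fold changes may not accumulate proportionally. That situation can call for aligning estimated strain doublings with cyclic LOESS. Here both arms completed ten generations. The extra eight hours reflect slower growth and leave no generation gap to correct. Aligning the samples anyway could erase real differences between the media.

Drop poorly covered guides and give the unaltered counts to DESeq2 with the design ~ medium * induction, coding induction as yes or no. Test the interaction against an effect threshold, such as lfcThreshold=1 with adjusted P below 0.05. With this coding, the test asks whether the induced-to-uninduced ratio differs more than twofold between media.

Check that several guides agree for each gene, and set aside guides at the count floor in both arms. Report the genes that pass as more important in minimal medium, as expected when cells must make their own amino acids. Confirm the central ones with individual growth curves.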